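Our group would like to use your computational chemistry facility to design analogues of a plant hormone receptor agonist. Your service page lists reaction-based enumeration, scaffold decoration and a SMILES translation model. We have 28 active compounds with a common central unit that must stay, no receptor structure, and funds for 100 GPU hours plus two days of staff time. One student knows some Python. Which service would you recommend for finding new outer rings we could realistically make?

Reaction-based enumeration is the best fit. It keeps your central unit and attaches purchasable building blocks using chemistry you already run, so each suggestion comes with a plausible route. It needs no receptor structure and little or no GPU time.

I'd use the first staff day to encode your one or two most reliable reactions and enumerate a few thousand products from in-stock reagents, changing one outer ring at a time. The second would go on filtering by properties, ranking by shape and pharmacophore similarity to your best actives, and handing your student a notebook to rerun. With only 28 compounds, any ranking is rough, so choose 20 to 30 to make, about two thirds close to known actives and the rest more adventurous.

Scaffold decoration is the better choice if commercial building blocks prove too limited, as it also keeps the core, though its suggestions can be harder to make. I'd skip the translation model, which may alter the central unit.

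Please send the structures and activities, any inactive analogues, your synthetic routes and your preferred suppliers. Tell us which intermediates you have on the shelf too, since analogues one step from those will be the quickest to test.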